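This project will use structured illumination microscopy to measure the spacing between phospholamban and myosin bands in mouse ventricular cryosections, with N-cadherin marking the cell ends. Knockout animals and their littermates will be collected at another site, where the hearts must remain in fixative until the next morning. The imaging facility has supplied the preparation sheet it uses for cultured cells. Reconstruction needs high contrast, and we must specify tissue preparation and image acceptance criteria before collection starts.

**Default preparation.** We will fix in 3% glyoxal in PBS, omitting the acetic acid and ethanol found in glyoxal recipes for cultured cells. In heart, less than 1% acid can remove most N-cadherin contrast, and ethanol tends to cost a little. Better optics cannot recover label that never bound. We exclude 9% glyoxal/8% acetic acid because it abolishes sarcomere staining and shrinks fiber area by roughly a third relative to paraformaldehyde (PFA).

**Processing.** Stock volume equals final volume × 3 ÷ stock percentage, so 100 mL requires 7.5 mL of 40% glyoxal and 92.5 mL PBS. Each batch will have its pH logged and be kept dark at 4°C for at most a month. Hearts will receive PBS and then fixative through the left ventricle, followed by overnight immersion at 4°C. After washing, they will spend one night each in 15% and 30% sucrose before freezing. Sections will be permeabilized for an hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20, blocked and stained.

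**Pilot.** Because supporting evidence is sparse, we will first compare the default with glyoxal plus 0.8% acetic acid, glyoxal plus 20% ethanol, 15-minute PFA and overnight PFA. A tie with overnight PFA will not count as success, since both preparations may stain badly. Each marker will be judged separately, because sarcoplasmic reticulum staining tolerates acid better and could conceal damage elsewhere. Any acid effect will not be attributed specifically to pH or acetate, which this design cannot separate.

**Acceptance.** We will estimate signal-to-noise from peak-to-valley ratios in unreconstructed images, summarized per heart. Myosin or phospholamban outlining the plasma membrane will be flagged as probable artifact, as will widened gaps in eosin sections. Myosin signal can halve within about five micrometers, so we will plot intensity against depth and compare genotypes at matched depths.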